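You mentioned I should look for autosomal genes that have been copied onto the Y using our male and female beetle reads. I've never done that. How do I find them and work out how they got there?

Look for autosomal genes with extra depth in males and variants that only males carry. Map both sexes with BWA-MEM to a female assembly, or one with Y scaffolds removed, and normalise exon depths to each beetle's autosomal median. One Y copy gives a male to female ratio near 1.5, with its variants in about a third of male reads. Require the pattern across several unrelated males, ideally five or more of each sex, to exclude ordinary copy number polymorphism.

Old copies may map poorly, so also find male-specific 31-mers with KMC, use them to pick Y contigs from a male assembly, and search those with your proteins using miniprot. Confirm the best candidates by PCR in both sexes, with an autosomal control.

Structure then tells you the route. Retained introns and homologous flanks indicate DNA duplication. Missing introns and genomic reads crossing spliced junctions indicate retrotransposition, sometimes with a poly(A) remnant and target site duplication. Excess depth confined to exons isn't enough, because short reads from a complete copy's diverged introns can fail to map, giving the same pattern. Many neighbouring genes without a gain in total copy number suggest a neo-Y fusion, which is common in beetles.

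Finally, build gene trees with related species to establish direction and timing, checking that the autosomal location is ancestral. If contigs are too short to show structure, get about 30x HiFi from one male. Standard long-read alignment can reveal diverged introns but miss retrocopies, so look for directly joined exons in a separate splice-aware pass with GMAP, including clipped and unmapped reads.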